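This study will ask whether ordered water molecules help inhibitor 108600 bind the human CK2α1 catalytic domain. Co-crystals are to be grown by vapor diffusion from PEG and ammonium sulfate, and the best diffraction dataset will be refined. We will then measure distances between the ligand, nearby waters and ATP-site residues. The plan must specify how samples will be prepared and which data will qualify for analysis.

The customary first attempt would be to add 108600 from DMSO, in which it is soluble. With CK2α1 under these conditions, that route ends in heavy precipitate and no crystals, leaving nothing to analyze. We will instead use a stock that yields thin plates diffracting to high resolution, although the basis of the improvement remains undetermined.

**Preparation.** The inhibitor will be dissolved at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Each cover slide will receive 1 µl of 10 mg/ml protein, 1 µl of reservoir and 0.2 µl of stock, giving about 0.9 mM inhibitor. Drops will equilibrate at 20 °C over 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.

**Inclusion.** A dataset will qualify only if an omit map shows the inhibitor clearly in the ATP site.

**Analysis.** We will refine the highest-resolution qualifying dataset and report as bridging any well-defined water within hydrogen-bonding distance of polar atoms on both ligand and protein.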